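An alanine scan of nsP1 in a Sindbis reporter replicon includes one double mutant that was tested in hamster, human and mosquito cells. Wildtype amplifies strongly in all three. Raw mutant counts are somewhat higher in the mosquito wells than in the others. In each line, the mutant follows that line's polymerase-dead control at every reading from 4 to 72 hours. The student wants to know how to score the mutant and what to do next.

Each reading is the sum of instrument background, translation of the delivered RNA, and translation of newly copied RNA. The polymerase-dead control supplies the first two terms, which can differ between lines with uptake and translation. Subtracting it isolates replication, so within each line and time point after wildtype has begun to amplify:

Relative activity = (mutant − dead control) / (wildtype − dead control).

When the numerator is clearly positive in some host, its source needs checking. Wildtype revertants can overtake a defective replicon and generate the signal, and the RNA must be sequenced before those cells are called tolerant.

Here the mutant tracks the dead control everywhere through 72 hours. The numerator is about zero, even in the mosquito wells, whose higher counts are shared by their control. There is no amplified signal for a revertant to explain, so sequencing the recovered RNA is unnecessary.

Score the mutant as showing no detectable replication in any of the three lines. Next, test protein stability, for example by immunoblotting mutant and wildtype nsP1 expressed independently of replication, before assigning the residues a specific function.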